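A microbiologist naturally assumes that a compound which fails at a high dose will fail at a lower one. Yet some plant flavonols stop Staphylococcus aureus at moderate concentrations and let it grow at higher ones, possibly because they clump. Adding more of a material can produce less effect.

Exercise.

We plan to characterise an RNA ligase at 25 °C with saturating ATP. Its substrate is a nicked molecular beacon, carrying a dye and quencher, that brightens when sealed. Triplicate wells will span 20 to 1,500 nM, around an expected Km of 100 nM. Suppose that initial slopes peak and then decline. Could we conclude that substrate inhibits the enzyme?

Solution. The conclusion requires a material to behave equally well when dilute and when crowded. Crowded molecules can interfere with one another, reducing their response. Here beacon corresponds to flavonol, and brightening to antibacterial effect, so a failing reporter could earn the enzyme a fictitious inhibition constant. The mechanisms need not match.

A beacon can have its own substrate ceiling. With one DNA ligase beacon, fluorescence lags above about 300 nM although sealing appears uninhibited. Suspect the same here, and check before concluding anything. Place most points between 10 and 225 nM, and inspect traces at 300, 600 and 1,200 nM for lags. Then ligate an end-labelled, quencher-free substrate across the whole range, stop early, and run a urea gel. Calculate product as fraction ligated times substrate concentration, and consider substrate inhibition only if those rates fall too.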